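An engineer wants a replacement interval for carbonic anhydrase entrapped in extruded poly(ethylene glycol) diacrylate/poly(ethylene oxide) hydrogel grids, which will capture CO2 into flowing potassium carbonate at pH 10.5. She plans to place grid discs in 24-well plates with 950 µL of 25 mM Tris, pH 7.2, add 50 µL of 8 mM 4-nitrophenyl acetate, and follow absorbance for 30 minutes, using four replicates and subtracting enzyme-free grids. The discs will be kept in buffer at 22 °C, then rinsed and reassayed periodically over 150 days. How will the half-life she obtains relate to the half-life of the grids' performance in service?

Her half-life will describe storage in mild buffer, and it will probably overestimate the half-life in service. There is no dependable factor for converting one to the other, so it cannot set the replacement interval.

The main reason is that the discs will age under the wrong conditions. Near-neutral buffer at 22 °C is gentle on both enzyme and gel. In service, the enzyme faces pH 10.5 and concentrated salt continuously, which can speed its inactivation. The network also contains ester links from the diacrylate, and hydroxide is roughly 2,000 times more concentrated at pH 10.5 than at pH 7.2. Over weeks to months, hydrolysis can loosen and swell the gel, while flow carries away released enzyme and uncrosslinked poly(ethylene oxide). Replicates and enzyme-free blanks cannot reveal losses that her storage conditions never cause.

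The assay also measures a different rate. Nitrophenyl acetate hydrolysis is slow and can sample enzyme well inside the gel, whereas CO2 hydration is so fast that capture depends largely on mass transfer and on enzyme near the surface. Capture therefore need not decline in proportion to esterase activity.

She should age grids in flowing carbonate at the operating temperature and periodically measure CO2 uptake against enzyme-free grids, keeping the buffer-stored discs as a shelf-life comparison. The replacement interval is the time at which uptake falls below what the process requires.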